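A measurement that takes in more than its target reads high, especially when the target is small.

Telomeres, the repeats at chromosome ends, are sized by cutting DNA and running the end fragments on a gel. Mouse fragments carry long stretches of adjoining DNA, so short telomeres can appear two or three times their length.

Calipers placed around a small tumor in a mouse's cheek also span normal muscle. A nearly tumor-free animal can thus qualify for treatment, however carefully the reading is repeated.

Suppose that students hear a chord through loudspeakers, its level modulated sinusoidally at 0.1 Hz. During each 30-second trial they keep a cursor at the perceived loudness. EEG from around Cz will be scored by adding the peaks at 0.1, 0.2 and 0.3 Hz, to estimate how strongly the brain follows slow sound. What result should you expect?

The score pools whatever recurs with each cycle, so any accompanying process will enlarge it.

| Total | Target | Also included |
|---|---|---|
| Fragment length | Telomere | Adjoining DNA |
| Caliper volume | Tumor | Muscle |
| Summed peaks | Slow auditory response | Rating activity, brief evoked responses |

Expect a score that exaggerates slow auditory following and could mostly reflect the task. Unlike the extra DNA, this excess has no calibrated offset to subtract.

Two facts must be learned separately, both from limited evidence. Continuous rating boosts harmonics while hardly changing the fundamental, and sound may show no reliable fundamental once transients are gone.

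To remove transients, smooth each trial with a 0.5-second moving mean and subtract this smoothed copy from the original. Then add back the same copy after a 2-second median filter and a Gaussian filter 1 second wide at half maximum. Score 0.1 Hz alone against its neighbouring bins, and count a harmonic only if it remains when students simply listen, using its value from those runs.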